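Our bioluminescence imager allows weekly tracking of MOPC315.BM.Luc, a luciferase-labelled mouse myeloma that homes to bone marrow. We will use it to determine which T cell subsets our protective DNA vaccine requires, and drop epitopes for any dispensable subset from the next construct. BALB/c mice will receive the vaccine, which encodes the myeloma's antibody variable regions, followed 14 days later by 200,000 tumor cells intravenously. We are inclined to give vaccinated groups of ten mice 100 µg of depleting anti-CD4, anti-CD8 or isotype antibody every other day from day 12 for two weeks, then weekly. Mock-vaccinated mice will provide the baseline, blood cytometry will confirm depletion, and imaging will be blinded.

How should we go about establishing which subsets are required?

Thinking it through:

Depletion that looks complete in blood can leave cells in marrow, where this tumor grows, and vaccine-primed survivors could expand on meeting antigen. However, you start before challenge and dose repeatedly, so their descendants should also meet circulating antibody. I would not change the dose. Anti-CD8 can also remove dendritic cells bearing CD8 alpha, but initial priming will be largely over by day 12, and that error would at worst make you keep unnecessary epitopes.

The timing matters more for CD4 cells. Your depleted mice will have had them for the first twelve days, when they license dendritic cells, support CD8 expansion and help B cells make anti-idiotype antibody. The resulting killer cells and antibodies persist after the helpers are gone. Protection could therefore survive depletion even if it depended entirely on CD4 help. Deleting the helper epitopes would withdraw that help from the outset, so you could read this experiment as permission to build a vaccine that fails to prime.

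Anti-CD4 also removes regulatory T cells. Releasing that brake could strengthen responses to the tumor, including its foreign luciferase, and a modest increase in killing compounds over weeks of growth. A low signal could then conceal lost vaccine protection, and undepleted mock-vaccinated mice would not reveal it. Both effects risk making CD4 cells look dispensable.

I would keep your day 12 groups to establish what is needed at challenge and make two additions. First, run CD4, CD8 and isotype arms starting a few days before vaccination, with depletion maintained throughout. Second, include mock-vaccinated mice given anti-CD4 on each schedule, so protection is judged against equally depleted animals. I am confident that late depletion alone cannot justify dropping helper epitopes, although whether your vaccine needs them remains open. Drop a subset's epitopes only if protection is convincingly retained when that subset is missing during both priming and challenge.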